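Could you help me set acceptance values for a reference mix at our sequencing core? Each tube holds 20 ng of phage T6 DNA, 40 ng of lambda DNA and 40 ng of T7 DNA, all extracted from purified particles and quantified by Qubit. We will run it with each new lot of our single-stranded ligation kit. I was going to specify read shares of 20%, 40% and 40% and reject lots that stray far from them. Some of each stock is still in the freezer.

Read shares arise from the DNA actually in the tube, whereas your recipe records how brightly it made a dye fluoresce. T6, like T4, carries glucosylated hydroxymethylcytosine, which appears to lower Qubit readings about threefold. Single-stranded ligation captures such DNA fairly well, so a minority component gets around two to three and a half times its nominal share. Severe depletion would be the concern with multiple displacement amplification. Your specification could therefore reject good kits.

1. Clean the remaining stocks of RNA and free nucleotides, which inflate absorbance, and measure each by absorbance and Qubit.
2. Divide T6's absorbance-to-Qubit ratio by the average for lambda and T7 to obtain k.
3. Set the T6 expectation to 20k/(20k + 80). If k is 3, expect about 43% T6 and 29% for each other phage.
4. Make the next batch by absorbance, and use no correction for that batch.

The threefold figure comes mostly from T4, so your own T6 measurement takes priority. A remaining library penalty may lower its share, so run replicates with a trusted lot before fixing tolerances.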